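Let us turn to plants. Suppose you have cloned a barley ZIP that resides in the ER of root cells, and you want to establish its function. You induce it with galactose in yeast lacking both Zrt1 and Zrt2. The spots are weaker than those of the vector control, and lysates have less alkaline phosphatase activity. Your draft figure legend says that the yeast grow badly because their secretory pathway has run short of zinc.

Now, where did that zinc go? It went into the cytosol. Your phosphatase result suggests that one pool fell, but it cannot tell you which change limits growth. Odd as it sounds, a cell with poor zinc uptake may be suffering from too much cytosolic zinc.

So take some away. Put both strains on galactose plates with and without TPEN, a chelator that crosses membranes. Begin at 20 µM, and go lower if the control suffers. Then ask whether the barley strain grows better than it did untreated. Merely catching up with a poisoned control means nothing. True recovery points to cytosolic excess, because a starved ER or an overloaded protein factory should gain nothing from losing zinc.

Why not just add zinc? You can, at 3 mM, and recovery would support your legend. But making sick yeast sicker is easy, and hard to interpret.

This reasoning leans on a single transporter, and TPEN catches other metals too. Test zinc add-back and a transport-dead version, and describe rescue as consistent with zinc transport into the cytosol.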